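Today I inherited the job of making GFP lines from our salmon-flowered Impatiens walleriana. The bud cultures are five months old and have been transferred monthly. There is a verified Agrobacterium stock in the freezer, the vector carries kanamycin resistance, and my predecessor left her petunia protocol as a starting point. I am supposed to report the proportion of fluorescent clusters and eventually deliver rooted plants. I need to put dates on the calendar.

The routine choice would be two or three days of co-culture on agar, as for petunia, but that stops before impatiens clusters transform to any useful extent. I would spend weeks selecting almost nothing. With six or seven days, I can hope for GFP in something under a third of them.

Simply leaving agar plates longer risks smothering the buds in bacteria. I will therefore use filter paper alone, with about 40 µL of inoculation medium and ten drained clusters per 100 mm dish. That should contain growth for up to ten days, and I need to make use of that time.

If I inoculate on Tuesday, the dishes stay dark at 24°C until Monday, with checks for drying and slime. The clusters then go onto multiplication medium with kanamycin at 50 mg/L and carbenicillin at 250 mg/L.

The basis for six days is slim, so I will also pull plates at three, five, seven and nine. If the tissue is healthy but expression is poor, I will try more time before wounding or vacuum.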